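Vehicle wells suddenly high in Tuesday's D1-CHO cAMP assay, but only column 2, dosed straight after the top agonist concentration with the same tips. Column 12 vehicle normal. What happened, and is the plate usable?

This is almost certainly agonist carryover on the tips. Transferring just 0.1% of a 10 µM solution gives 10 nM, which can be plenty in D1-CHO cells. A normal column 12 argues against contaminated vehicle stock or a general cell problem.

The plate is probably usable, depending on where those tips went next:

- If they were changed after column 2, exclude that whole column, record why, and normalise to column 12. Check that the reference agonist EC50 is in its usual range and the remaining controls pass your normal criteria, such as Z′ above 0.5.
- If they went on into other samples, those wells are suspect too. Compare the lowest doses with column 12, and repeat any curves with a raised bottom or unexpected leftward shift.
- If the whole series was dosed from high to low with the same tips, treat the potencies as provisional and rerun before reporting them, since even a smooth curve can be shifted.

Next time, dose vehicle first, work from low to high, and change tips between compounds. Make a fresh dilution plate too, as the vehicle source wells may now contain agonist. If column 2 is still high with fresh tips and solutions, check cell dispensing into that column.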